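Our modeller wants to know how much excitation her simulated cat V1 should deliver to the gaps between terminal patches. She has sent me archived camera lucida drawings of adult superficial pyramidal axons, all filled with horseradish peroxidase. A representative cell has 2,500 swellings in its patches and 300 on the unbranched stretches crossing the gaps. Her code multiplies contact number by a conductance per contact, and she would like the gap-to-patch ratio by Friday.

My first instinct is 300/2,500, or 0.12. But her code needs synapses, and these drawings show swellings. In the patches those are practically the same thing. Along the connecting stretches, close to half the swellings hold mitochondria without any vesicles, so I would be feeding the gaps almost twice the contacts they should get.

I'll convert the two counts independently. Patches keep a factor of 1, giving 2,500. The stretches take 0.55, giving 165. The ratio becomes 165/2,500, about 0.066, and I'll treat the other drawings likewise.

Should the conductance drop too? I have no grounds for that. Postsynaptic densities appear similar in size in both places, though that isn't a physiological measurement. I'll keep one conductance and mark it as an assumption.

The 0.55 has a slender basis and probably depends on how small a bead the artist included, so I'll look for that threshold. She should also run factors of 0.4 and 0.7, meaning ratios of 0.048 and 0.084. If the network's behaviour changes across that span, I'll ask whether tissue survives for a serial electron microscopy check.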